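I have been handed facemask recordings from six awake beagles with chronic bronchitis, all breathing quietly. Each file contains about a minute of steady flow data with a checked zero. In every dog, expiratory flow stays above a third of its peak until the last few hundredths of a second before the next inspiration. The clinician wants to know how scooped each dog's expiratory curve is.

Would a flow-volume loop hide anything here? It can in severe bronchial collapse, when a dog empties quickly and then spends most of expiration moving very little air. That stretch shrinks to almost nothing on a volume axis and has to be measured against time. These beagles, though, keep up substantial flow right until they inhale, so there is no slow tail to lose.

I will draw the usual loops from steady breaths, divide peak expiratory flow by mid-volume expiratory flow, and report each dog's median beside a representative loop.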